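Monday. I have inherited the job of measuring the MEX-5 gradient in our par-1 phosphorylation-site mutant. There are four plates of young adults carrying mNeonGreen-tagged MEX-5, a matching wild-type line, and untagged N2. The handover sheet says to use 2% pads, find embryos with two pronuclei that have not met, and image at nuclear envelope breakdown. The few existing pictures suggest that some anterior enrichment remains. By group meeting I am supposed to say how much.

What will these embryos be doing when my coverslip lands? The sheet's criterion includes ones still establishing polarity. Pressure then could make this mutant erratic while leaving wild type fine, so I can't count on the control to cancel it.

I want that phase spent inside the worm. My criterion will be that the maternal pronucleus is already heading for the paternal one at mounting, or that the zygote is further along but not beyond envelope breakdown. I'll set up the scope and pad first, cut in M9, mount, and log both contact time and staging delay. I'll decide in brightfield for every strain. Anything young or doubtful is out, however tempting it is to wait. That means picking extra adults.

At breakdown I'll take the midplane, draw a wide lengthwise stripe, and divide anterior by posterior window intensity after subtracting N2 background from both.

The basis is only a bench observation on one mutant, with no reported size or direction. I'll plot ratio against mounting stage. If my earliest mutants stand apart, I'll tighten the cutoff for all strains and repeat.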